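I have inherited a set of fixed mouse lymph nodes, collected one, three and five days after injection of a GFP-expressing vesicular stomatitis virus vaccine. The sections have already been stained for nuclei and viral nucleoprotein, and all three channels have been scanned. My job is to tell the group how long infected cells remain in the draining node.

Segmenting the green channel would be quickest, but what would a decline mean? In fox tonsils carrying GFP rabies vaccine, reporter and nucleoprotein (N) agree on day 1, yet some strongly N-positive cells are not green from day 2. If that happens here, requiring GFP would make me report clearance too early. The fox evidence is thin, and I have another virus and tissue, so I must compare markers across time before choosing.

I will set an N threshold from unvaccinated nodes and secondary-only controls, find cells in that channel, and only then read their GFP. For each mouse, I need double-positive, N-only and GFP-only totals. GFP-only cells get checked for autofluorescence and poor antibody penetration. Nodes are full of macrophages, so I will also flag N confined to phagosomes.

Next I will plot N-only/(N-only + double-positive) by day. If it rises, I will report all N-positive cells per surveyed volume, empty regions included, with GFP as a secondary attribute. Lingering antigen alone will not tell me that they still produce virus.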